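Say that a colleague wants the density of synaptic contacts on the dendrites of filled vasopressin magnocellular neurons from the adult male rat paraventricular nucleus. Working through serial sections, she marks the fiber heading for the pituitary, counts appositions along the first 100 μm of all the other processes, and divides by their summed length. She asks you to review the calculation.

Her dendritic sample may include processes that are not dendrites. These cells can give off several axon-like processes from the soma or proximal dendrites, so excluding one fiber can leave others in both the contact count and the length. She should follow each process to its end before assigning it. Separate origins that run far without tapering, branch widely as thin beaded strands or contain vesicular glutamate transporter 2 count as axon-like, though they are not proven axons. She should then calculate density for ordinary dendrites, and tabulate axon-like origins, collaterals and ambiguous short beaded processes separately.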